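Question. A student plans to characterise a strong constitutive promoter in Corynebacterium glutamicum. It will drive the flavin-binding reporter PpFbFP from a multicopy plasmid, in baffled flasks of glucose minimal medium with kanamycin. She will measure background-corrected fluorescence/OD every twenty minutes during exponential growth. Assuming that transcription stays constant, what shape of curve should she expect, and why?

Model answer. She wants to know how quickly something is made, but will measure how much of it is present. The two can part company, because a product that is removed quickly stays scarce however busily it is supplied. In yeast, a chemical mark on new DNA-packaging proteins can fail to rise at a repaired break even as those proteins arrive, probably because enzymes promptly erase it.

Her promoter supplies the reporter, while breakdown removes it and growth dilutes it. The curve will be flat only if these balance. Should removal win, it will slope downward, and she might report a shutdown that never happened.

There is specific reason to suspect this. In E. coli in minimal medium, strongly expressed PpFbFP and EcFbFP give falling fluorescence/OD under a steady promoter, in glucose and more markedly in glycerol. Degradation is partly responsible, and a shortage of flavin may leave new protein dark. Whether her species behaves likewise needs testing. She should start with iLOV, a more faithful reporter in E. coli, and grow a matched GFP construct aerobically beside it. A decline that GFP does not share should not be assigned to the promoter.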